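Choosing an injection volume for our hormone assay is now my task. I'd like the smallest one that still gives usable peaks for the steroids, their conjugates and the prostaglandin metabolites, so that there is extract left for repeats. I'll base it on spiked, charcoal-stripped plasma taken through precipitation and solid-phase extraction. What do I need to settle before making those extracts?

Each peak comes from whatever fraction of the spike survives preparation, so poor recovery would push me toward needlessly large injections. In this matrix, phosphoric acid pretreatment shrinks that fraction and brief proteinase K digestion enlarges it.

I'll therefore skip the acid. Each 250 µL aliquot gets 5 µL proteinase K (20 mg/mL), 5 µL calcium chloride (0.25 M) and 15 minutes of shaking at 37 °C. After zinc sulfate and methanol precipitation, I'll dilute the supernatant to about 25% methanol, extract on HLB, and choose my volume from those extracts.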